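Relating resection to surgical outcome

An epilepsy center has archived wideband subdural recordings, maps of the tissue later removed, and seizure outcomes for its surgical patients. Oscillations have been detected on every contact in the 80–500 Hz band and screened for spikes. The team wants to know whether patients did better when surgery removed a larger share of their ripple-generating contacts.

Most analysts would begin by finding each event's peak in the filtered signal and ranking contacts by ripple rate. Yet a brief oscillation below 80 Hz has a spectrum broad enough to trigger the detector, and spike screening retains it. Such events can form roughly a fifth of the total. A contact rich in gamma may thus be called ripple-generating, changing the patient's resection score.

Return to the unfiltered recording before ranking anything. Handle line noise, compute a Stockwell time-frequency transform of the second surrounding each event, and read the spectrum where the filtered envelope peaks. Search from 60 to 500 Hz for a peak distinct from slower activity, lowering the floor if estimates accumulate there. Count gamma (under 80 Hz), ripples (80 to under 250 Hz) and fast ripples (250–500 Hz) separately.

Now calculate the share of high-rate contacts removed for each class, and relate it to outcome. Include a pooled analysis too. Gamma may also mark epileptic tissue, and excluding it has not been shown to improve localization.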